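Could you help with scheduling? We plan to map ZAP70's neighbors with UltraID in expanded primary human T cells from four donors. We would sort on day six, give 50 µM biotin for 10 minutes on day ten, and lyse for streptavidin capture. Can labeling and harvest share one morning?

Before booking anything, notice that your timetable rests on an exposure developed in other cells. Conditions sufficient for a ready responder can leave a reluctant one at background. In sparse neuron labeling, an activating vector diluted for hippocampus can leave infected cerebellar cells dark, probably because their switching threshold differs.

Your pulse comes from cell lines, and in expanded T cells it can give no detectable labeling. You could spend all four donors and find ZAP70 apparently without neighbors.

Schedule an overnight step instead: 500 µM biotin for 16 hours at 37°C, in normal biotin-containing medium. Pilot one donor first, comparing 50 and 500 µM at 2 and 16 hours against no-added-biotin and GFP-UltraID controls. Provisionally, add biotin at five in the afternoon, then wash thoroughly and lyse at nine.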